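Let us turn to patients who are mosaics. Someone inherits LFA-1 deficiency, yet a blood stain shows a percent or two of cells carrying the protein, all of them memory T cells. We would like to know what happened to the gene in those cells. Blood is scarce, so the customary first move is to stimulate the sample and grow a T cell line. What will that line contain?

Expect it to contain almost nothing but deficient cells. They multiply normally with phytohemagglutinin or CD3/CD28, whereas the revertant memory cells may not divide at all. A repaired gene does not guarantee growth. If everything else expands twentyfold, two percent becomes about a tenth of a percent. So stain uncultured blood, sort the positive and negative cells, and sequence them directly. Do not rely on growing the positives even after purification. This behavior is known from few patients, and a small division-dye assay will show whether yours shares it.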